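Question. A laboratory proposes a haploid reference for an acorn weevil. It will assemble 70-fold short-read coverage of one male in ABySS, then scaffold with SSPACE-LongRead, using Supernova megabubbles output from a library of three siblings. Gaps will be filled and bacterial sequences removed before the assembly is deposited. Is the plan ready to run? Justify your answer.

Model answer. Thin coverage is the usual fear with one small insect, but 70-fold is ample.

However, a product meant to show each region once is being shaped by a file that shows some regions twice. Scaffolding can transfer sequence along with order, so two versions of one locus may be laid down as two loci.

The megabubbles file supplies those versions by writing out both phased haplotypes, probably more troublesomely with three siblings. The deposited genome would be oversized, with many or most complete BUSCOs likely to be duplicated in error.

The plan is not ready, because even nonredundant contigs can inherit their guide's redundancy. The laboratory should sequence one individual and scaffold with just one file from a pseudohap2 export. As haplotigs, or spare allelic copies, can persist there, it should first examine BUSCO duplication, half-depth regions, and length against a single-individual k-mer estimate. If these indicate haplotigs, it should run Purge Haplotigs and repeat all three checks.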